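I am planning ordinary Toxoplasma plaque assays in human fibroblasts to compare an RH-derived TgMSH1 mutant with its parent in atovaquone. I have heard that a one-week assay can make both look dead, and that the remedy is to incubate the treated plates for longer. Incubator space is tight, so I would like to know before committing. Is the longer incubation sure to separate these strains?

Yes, with those strains, cells and drug, it separates them. Neither forms plaques by days 5–7 in 3 μM atovaquone. By day 12, the mutant gives about two-thirds of its drug-free count, whereas the parent gives roughly one-sixth.

The reason for the delay is less settled: most likely the survivors keep dividing at a crawl, although a pause until the drug loses strength would also fit. The comparison works under either explanation.

Add drug after 4–5 hours of invasion and leave it on. Near the end of the first week, check a spare well at high magnification for healthy-looking vacuoles. Fix both strains' treated wells together at about day 12 with 100% methanol, then stain with crystal violet. It is prudent to plate solvent controls separately, fix them before plaques merge and report both dates.

Survival is 100 × plaques in drug / plaques in solvent. The parent makes some late plaques too, so judge the mutant by how far it exceeds the parent. Reserve the space for twelve days.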